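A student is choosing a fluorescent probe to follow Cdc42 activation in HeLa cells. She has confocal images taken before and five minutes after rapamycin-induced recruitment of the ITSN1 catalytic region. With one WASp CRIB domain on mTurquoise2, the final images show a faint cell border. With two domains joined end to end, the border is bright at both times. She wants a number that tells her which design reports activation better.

Begin with where the fluorescence comes from. Over a few minutes, the total amount of probe, T, is nearly constant. If a fraction b is on the membrane at rest, cytosolic intensity is proportional to T(1 − b). Stimulation raises the bound fraction to a, leaving T(1 − a). Provided that cell volume is steady and bleaching and nuclear exchange are small, dividing the two cancels T:

Depletion = 100 × (1 − after/before) = 100 × (a − b)/(1 − b).

A bright final border shows only that a is large. A response requires a to exceed b, so added avidity is useful only if it widens that gap.

Joining WASp CRIBs directly raises b, even under a weak promoter. This probably leaves less room for a response, and the resting border cannot be assumed to represent active Cdc42. Strengthened lipid binding is an untested explanation. The effect is known only qualitatively for one construct, so she should examine her own baseline.

The procedure follows from these terms.

1. To raise a while limiting b, place the fluorescent protein between two CRIBs, or fuse one CRIB to dimericTomato. Both partly prevent prelocalization. Retain the single-domain probe for comparison.

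2. To assess b, image each at rest beside free fluorescent protein, and reject strong rims.

3. Keep T low, because probe in excess of the available Cdc42 shrinks the fraction that moves.

4. Recruit ITSN1, record for five minutes and apply the formula to background-corrected intensities. Expect roughly 15% for one domain, 20% for the sandwich and 30% for the dimer.

5. Test the assumption of steady geometry with a membrane marker, and confirm that the membrane-to-cytosol ratio rises.

6. Since the equation cannot identify the binding partner, recruit Rac and Rho activators too, then test active GTPases anchored in the nucleus or, for probes excluded from it, on mitochondria.

The dimer is the likely choice, although it can bind overexpressed active Rac1. If excluding Rac is crucial, she should start with an N-WASP CRIB sandwich.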